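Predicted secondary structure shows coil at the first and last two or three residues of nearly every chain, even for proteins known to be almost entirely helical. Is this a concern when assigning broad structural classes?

No, that is expected. Chain ends are usually frayed or disordered, even in highly helical proteins. DSSP, which supplies most training labels, also needs neighboring residues and hydrogen bonds to assign helix or strand, so predictors correctly learn that the outermost residues are almost always coil.

Four to six residues make up only 2 to 3% of a 200-residue chain, which rarely changes its class. They matter more below about 50 residues or right at a cutoff. For those cases, recalculate the fractions without the three residues at each end and inspect any chain that switches class. Otherwise, go ahead with the predictions as they are, since published thresholds generally include the termini anyway.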